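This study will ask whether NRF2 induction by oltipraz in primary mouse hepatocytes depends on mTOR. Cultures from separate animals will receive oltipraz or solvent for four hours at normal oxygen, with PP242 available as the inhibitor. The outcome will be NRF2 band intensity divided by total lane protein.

We will compare induction (oltipraz minus solvent) under vehicle, PP242, Torin1, rapamycin, and serum and amino acid deprivation. Among these treatments, only PP242 prevents drug-induced NRF2 accumulation in normoxic HEK293T cells, so using it alone could wrongly implicate mTOR. That pattern varies between laboratories and needs checking in hepatocytes.

Phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 will verify inhibition. If Torin1 suppresses these at least as strongly, a block unique to PP242 will be reported as probably off-target, with more complete mTORC1 inhibition still possible. A block by both will trigger genetic confirmation.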